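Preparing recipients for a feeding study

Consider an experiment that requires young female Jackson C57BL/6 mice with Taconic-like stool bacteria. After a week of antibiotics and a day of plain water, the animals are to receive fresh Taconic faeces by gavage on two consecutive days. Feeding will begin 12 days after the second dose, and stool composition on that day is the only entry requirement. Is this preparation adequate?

Gavage falls short in these mice when donor-like stool is needed within a few days, or when the ileum must match the donor's. Here the requirement concerns stool alone and falls on day 12. Jackson recipients develop Taconic-like stool about a week after gavage, which leaves several days in hand. Give both doses as planned and make the routine check of composition, comparing recipients' stool 16S profiles with those of untreated mice from each colony. The standard preparation is appropriate, and feeding should stay scheduled for day 12.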